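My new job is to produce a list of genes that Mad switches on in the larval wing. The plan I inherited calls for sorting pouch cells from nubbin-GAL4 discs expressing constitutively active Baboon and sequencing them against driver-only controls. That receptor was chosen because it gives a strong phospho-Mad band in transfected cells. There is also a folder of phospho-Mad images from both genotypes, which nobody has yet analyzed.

The usual approach would label the transgenic sample "high Mad activity" and call its upregulated genes targets, but that label could be backwards. A blot from unstimulated cells reveals what a receptor adds and hides what it takes away. In the pouch, abundant Baboon may occupy Punt, which Thickveins needs to maintain normal phospho-Mad. Meanwhile, dSmad2 competes with Mad for Baboon's kinase. With native signal lost and little added, my "induced" genes could include ones that BMP normally represses.

So the images come before the sequencing. I will compare central pouch intensity between genotypes for loss, and lateral intensity for gain, using signal outside the nubbin domain to confirm successful staining. If the center is dim, I will stain discs expressing Baboon with extra Punt, and others expressing Punt alone. Restored signal would support competition for Punt without proving it, since Baboon might also just work better.

I will label the samples by their measured phospho-Mad and add Thickveins knockdown as a reference for loss. Baboon also activates dSmad2, so this comparison alone cannot assign genes to Mad.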